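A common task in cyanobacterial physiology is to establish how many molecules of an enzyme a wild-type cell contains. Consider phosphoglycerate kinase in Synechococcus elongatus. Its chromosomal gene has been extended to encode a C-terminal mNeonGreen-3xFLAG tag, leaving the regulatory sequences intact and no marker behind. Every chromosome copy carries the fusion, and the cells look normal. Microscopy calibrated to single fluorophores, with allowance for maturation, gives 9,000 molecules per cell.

The best working estimate is about 18,000 molecules. Even scarless fusions of this kind tend to accumulate to roughly half the native level in S. elongatus, and central metabolic enzymes are not exempt. Optical corrections establish only how much fusion is present. The conversion is

wild-type copies = tagged copies / r,

where r is the abundance in the tagged strain relative to wild type, provisionally 0.5.

This value is not established across the proteome, so the stated uncertainty should include the possibility of no loss. For accurate work, determine r by whole-cell mass spectrometry of about four matched cultures per strain, using shared native peptides. Normalize to total protein, because a binding partner may decline along with the tagged enzyme. Exclude free fluorophore by western blot, and compare the corrected count with any absolute measurements from untagged cells as a ratio. Correlation conceals a common proportional loss.

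The default does not extend to other organisms, tags or termini, to Sec-exported proteins, or to fusions that mislocalize, change cell shape or fail to segregate.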